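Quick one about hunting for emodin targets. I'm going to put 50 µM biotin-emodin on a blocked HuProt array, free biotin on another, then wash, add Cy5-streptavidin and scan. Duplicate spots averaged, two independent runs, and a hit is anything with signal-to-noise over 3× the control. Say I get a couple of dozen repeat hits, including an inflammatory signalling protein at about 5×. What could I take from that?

Let's ask what lights up a spot. Proteins that bind biotin or streptavidin should appear on both arrays, so our control handles those, and repeating at 5× makes random noise unlikely.

Could the tag be responsible? Emodin is only about 270 Da, so biotin plus linker is a big addition. It can mask a binding face and lose us real targets, but that doesn't undermine the hits we get. A false hit needs the linker or conjugate to supply binding that neither free biotin nor emodin has. That may explain some hits, but nothing here singles out our signalling protein.

We might also worry that a flat, hydrophobic compound at 50 µM sticks to everything. A couple of dozen hits among roughly 20,000 proteins argues against wholesale stickiness, although individual hits could still be nonspecific.

So we have a credible shortlist of proteins that bind biotin-emodin in vitro, and the inflammatory protein is a reasonable candidate emodin target. The 5× tells us neither affinity nor whether its function changes. Next we'd compete the signal with unlabelled emodin, within its solubility, and measure binding of untagged emodin by something like SPR, before testing engagement in cells.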